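A common test condition is seldom equally close to what every candidate needs. Take a drug held in a polymer that resists acid. Standard test fluid lets it dissolve well, but a fed monkey's intestine can be more acidic, and its advantage over plain crystals is then overpredicted.

Or take a truncated cell-surface receptor, helped by a peptide to support cell fusion. Borrow the whole receptor's timetable and you underestimate it, probably because it assembles slowly. One default flatters, and the other penalises.

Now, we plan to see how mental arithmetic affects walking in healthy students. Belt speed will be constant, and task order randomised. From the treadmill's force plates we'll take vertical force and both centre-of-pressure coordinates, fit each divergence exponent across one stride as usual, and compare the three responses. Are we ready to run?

Notice that we've also borrowed one timetable for several things that needn't keep pace. Our signals stand where the receptors stood. A stride overshoots the vertical rise, flattening that slope, and cuts the others short. We might then credit arithmetic with a selective effect that our window created.

So amend the analysis first. Expect log divergence to bend at around 0.5–0.75 stride vertically, at 1.5–2 mediolaterally, and later again anteroposteriorly. That last signal repeats every step, so period is no guide. Slow drift along the belt may explain it, but that's untested. Draw each curve out until it stops climbing, and fit from 10% to 90% of the way up. Look at the fits, because a dominant slow climb defeats this rule, and nudge the thresholds to see whether your conclusion holds.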